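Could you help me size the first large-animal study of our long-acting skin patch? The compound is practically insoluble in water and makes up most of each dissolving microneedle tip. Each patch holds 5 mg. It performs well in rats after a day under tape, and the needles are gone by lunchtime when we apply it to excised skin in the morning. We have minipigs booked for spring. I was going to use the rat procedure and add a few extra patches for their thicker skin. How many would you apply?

Find out how long the patch must stay on a living minipig before choosing a patch count. Run your intended patch and tape for 24 hours, 48 hours and a longer period, such as 72 hours. If the booking allows no pilot, build those groups into the spring study.

Tips like yours can remain attached for days in these animals, however quickly they dissolve on the bench. Remove them early and each patch may deliver next to nothing, which a few extras won't fix.

At removal, photograph the tips under magnification and extract the patches, tape and skin wipes. Collect plasma just beforehand, frequently just afterward, then daily for a week and weekly beyond that. Select the earliest well-tolerated removal time with no remaining tips, no further fall in residue and lasting plasma drug. Little evidence exists to predict that time for your formulation.

Then calculate F = (patch AUC / loaded dose) / (intravenous AUC / intravenous dose), using areas under the plasma curves. Divide your target absorbed dose by 5 mg × F to get the count.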